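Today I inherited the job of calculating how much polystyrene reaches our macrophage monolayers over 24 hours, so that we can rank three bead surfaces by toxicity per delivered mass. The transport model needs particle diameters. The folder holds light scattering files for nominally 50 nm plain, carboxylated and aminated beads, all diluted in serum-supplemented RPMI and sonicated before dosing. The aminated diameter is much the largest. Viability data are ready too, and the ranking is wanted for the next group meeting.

Before modelling anything, I need the size of aminated beads that have only been vortexed. Sonication in serum medium can aggregate them while sparing the other two types, so that large diameter may be our own doing. It would alter transport and uptake, and my ranking would confuse handling with surface chemistry. Even a near-zero zeta potential would not show that the clusters were unavoidable.

I will verify the stocks in water, then divide a fresh dilution of each between the vortexer and the sonicator and size them immediately against blank medium. Support for this effect is limited, so I need to see it with our beads.

If only sonication enlarges them, I will ask for repeat exposures using freshly vortexed aminated beads, with a polydispersity index near 0.2 and mostly singles by electron microscopy. I cannot simply pair the smaller diameter with the old viability data, because those cells received aggregates. If both portions are poor, I will examine the medium, concentration and stock.

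The model also needs sizes at 24 hours, since vortexed aminated beads cluster gradually. Until then, the ranking stays provisional.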